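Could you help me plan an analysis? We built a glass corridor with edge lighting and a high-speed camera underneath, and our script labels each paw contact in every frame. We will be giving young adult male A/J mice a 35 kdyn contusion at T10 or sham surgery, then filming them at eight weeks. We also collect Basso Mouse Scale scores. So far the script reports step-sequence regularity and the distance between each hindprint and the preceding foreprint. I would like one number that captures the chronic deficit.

Your camera records which paws are down at each moment, and every gait measure summarizes that record differently. Regularity describes the order of contacts, and print distance describes their position. Both reflect inherited gait as well as injury. Healthy A/J mice have regularity of roughly 50% and unusual paw placement, so a mild contusion may add nothing detectable to either. The time spent on different paw combinations can still reveal redistributed weight.

1. Add support to your script. For each combination, calculate 100 × frames on that combination / frames analyzed. Your one number should be girdle support, meaning only both forepaws or only both hindpaws down. Keep four-paw support as the secondary outcome.

2. Run a pilot with sham and injured A/J mice at eight weeks. Demote any measure on which the shams already look like the injured animals. Do not substitute normal values from another strain.

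3. Size the main experiment from that pilot. Each group needs about 16 × (SD/difference)² mice for 80% power at a two-sided α of 0.05.

4. Record at least three crossings without pauses, and average them into one value per animal.

5. Test injured mice against A/J shams operated on and filmed alongside them. Allow for a change in either direction.

6. Repeat the comparison with speed as a covariate, because a slower mouse keeps more paws on the glass.

7. Read the outcome beside the Basso scores. If those stay depressed while gait looks unchanged, the gait measure is probably insensitive.

Confirm plantar stepping before filming, and be wary of raising the force, since A/J mice generally do not regain it after 60 kdyn. The evidence for these outcomes is narrow and comes from CatWalk, so your pilot is also the check that they carry over to your corridor.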